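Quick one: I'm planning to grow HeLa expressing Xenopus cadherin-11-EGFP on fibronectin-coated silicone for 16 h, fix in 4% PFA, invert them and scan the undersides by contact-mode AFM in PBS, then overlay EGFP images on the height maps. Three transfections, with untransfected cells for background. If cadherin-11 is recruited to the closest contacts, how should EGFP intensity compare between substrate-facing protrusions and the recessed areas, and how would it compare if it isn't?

The main thing that could blur your two outcomes is membrane geometry. If a protrusion packs more membrane into a pixel, any membrane protein will look brighter there, and untransfected cells only tell you about autofluorescence.

The likely size of that effect is small, though. Close contacts on a spread cell's underside are broad, shallow plateaus, roughly tens of nanometres to 100 nm high and around a micrometre across. A 100 nm rise over 500 nm adds only about 2% to the membrane area on that slope. Doubling the signal would take slopes near 60 degrees or real folds, which are mostly found at ruffling edges and can be excluded from the analysis. Those height differences are also well within the focal depth of widefield or confocal imaging, so being closer to the objective adds little brightness.

Fluorescence from the Golgi, vesicles and the opposite membrane could dilute the contrast, but it has little reason to trace individual contacts. Comparing neighbouring regions in the thin lamella, away from the nucleus, keeps it small.

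If cadherin-11 is recruited, you should see EGFP distinctly brighter on the substrate-facing protrusions, which are the high points in your inverted scan, than in adjacent recesses, with patches matching their outlines. If it isn't, intensity should be about equal in both, giving a ratio near one and no consistent relation to height. A membrane-anchored fluorescent protein would help interpret a marginal difference, but extra membrane is an unlikely explanation for clear enrichment.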